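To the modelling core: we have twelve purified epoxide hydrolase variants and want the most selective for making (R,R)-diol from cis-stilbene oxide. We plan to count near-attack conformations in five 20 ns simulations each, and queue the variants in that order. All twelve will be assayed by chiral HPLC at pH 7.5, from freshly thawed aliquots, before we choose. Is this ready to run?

Yes, your plan does use an early pose to anticipate a finished reaction, and early progress can mislead when harder steps remain. Hormone-deficient fly larvae fed cholesterol, for instance, may manage one moult and look rescued, only to stall. With phenyl rings on the reacting carbons, counts can name the wrong enantiomer about half the time, probably because the deciding interactions develop only in the transition state.

Your ranking may well suffer from that. To cost you the best variant, however, it would have to exclude a candidate or replace a measurement. Here it only sets the queue, and a winner assayed last is still the winner.

Send us the twelve models and we'll run them as proposed. Then choose on the measured enantiomeric excess, as you intended.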